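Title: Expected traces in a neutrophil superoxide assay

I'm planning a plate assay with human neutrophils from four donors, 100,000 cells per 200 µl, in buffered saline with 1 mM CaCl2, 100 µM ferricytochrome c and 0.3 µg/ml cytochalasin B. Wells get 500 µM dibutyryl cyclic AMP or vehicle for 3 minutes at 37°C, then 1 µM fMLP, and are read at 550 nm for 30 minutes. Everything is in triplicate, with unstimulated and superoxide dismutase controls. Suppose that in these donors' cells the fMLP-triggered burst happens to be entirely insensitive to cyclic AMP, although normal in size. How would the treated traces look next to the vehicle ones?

Let's start at the cell. Dibutyryl cyclic AMP enters and is cleaved to an active analogue and butyrate. We have stipulated that the cyclic AMP arm does nothing to this burst, so any difference needs another route. Butyrate can signal through neutrophil fatty acid receptors, but generally needs tens to hundreds of micromolar or more. Three minutes of uptake by so few cells should release far less, so with fresh stock we expect little effect.

Next, fMLP activates the oxidase, and cytochalasin B enhances the release of superoxide into the medium. Anything made in internal compartments goes unseen in both groups. Outside, superoxide either reduces cytochrome c or dismutates to hydrogen peroxide, and 100 µM cytochrome c captures most of it. Some reduced cytochrome can be reoxidised by peroxide-dependent reactions, but equally in both groups. Could the drug intercept the signal? It would have to compete with that efficient trap, and this nucleotide is neither an effective superoxide scavenger nor a cytochrome reductant. It also does not absorb at 550 nm.

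Now we check whether the detector runs out, which could force traces to the same plateau. We have 100 µM in 200 µl, or 20 nmol, with each molecule accepting one electron. A normal burst from 100,000 cells gives roughly 1–4 nmol, so there is ample reserve. With a path length near 0.6 cm, that means a rough absorbance rise of 0.06–0.25.

So we expect the treated and vehicle traces to overlap within well-to-well scatter. Both should climb quickly after fMLP and level off within about 5–10 minutes, with the same initial slope and plateau, and perhaps the same slight late decline. Unstimulated and superoxide dismutase wells should stay nearly flat, and the dismutase-inhibitable signal should be essentially 100% of vehicle.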